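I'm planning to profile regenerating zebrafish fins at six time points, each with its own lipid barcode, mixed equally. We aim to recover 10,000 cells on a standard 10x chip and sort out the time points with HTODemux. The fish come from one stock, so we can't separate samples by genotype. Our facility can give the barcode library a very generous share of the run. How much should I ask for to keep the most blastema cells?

Each droplet collects the tags on its cell, or occasionally two cells, along with loose tags from the suspension. Sequencing samples that fixed mixture, so true doublets cannot multiply with depth. Yet beyond an optimum, HTODemux and GMM-Demux call ever more CellPlex-labelled lung tumour singlets as doublets, possibly by reading background as a second label. Find out whether fin cells suffer likewise before accepting the offer.

Begin near 100 tag counts per cell, treating that as provisional for fish tissue. Call the same barcodes with HTODemux and deMULTIplex2 using 1%, 10%, 50% and all of the reads. The warning sign is HTODemux's doublet fraction continuing upward after the other settles.

For scale, expect D × (1 − Σp²), where D is about 8% at your loading and each sample's share p is 1/6. That gives roughly 7%, but real rates can be more than double, so an excess alone proves little.

If the curves diverge, adopt deMULTIplex2 after checking for implausibly few doublets or many unassigned cells. Neither hashedDrops nor hashSolo is as dependable. Extra reads could help a noisy library, but request them only if your last depth step still improves assignments.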